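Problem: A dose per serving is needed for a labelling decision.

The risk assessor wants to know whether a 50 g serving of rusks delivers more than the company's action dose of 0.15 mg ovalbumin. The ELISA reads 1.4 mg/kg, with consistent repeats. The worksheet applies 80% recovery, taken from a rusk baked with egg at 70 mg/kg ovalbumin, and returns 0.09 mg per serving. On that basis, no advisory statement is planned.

**Check first:** Compare the reference level with the decision level. The action dose corresponds to 0.15 mg/0.050 kg = 3 mg/kg, far below the reference.

**Why it matters:** Recovery from baked food can drop to roughly 35–40% at trace levels, even when repeats agree. The serving would then contain about 0.2 mg, reversing the decision. That range has narrow support, so measure your own before reporting a dose.

**Remedy:**

1. Suspend the labelling decision.
2. Using a diluted egg premix, bake rusks at 0, 1.5, 3, 6 and 15 mg/kg ovalbumin, calculated on finished mass.
3. Extract each several times alongside the sample.
4. Convert the sample reading y using the neighbouring reference readings y1 and y2 and their true contents c1 and c2: content = c1 + (y − y1)(c2 − c1)/(y2 − y1). Do not extrapolate below the lowest reference.
5. Multiply the content by 0.050 kg to obtain the dose.

Treat the serving as below the action dose only if the sample reads below an independently prepared 3 mg/kg reference by more than the measurement uncertainty.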